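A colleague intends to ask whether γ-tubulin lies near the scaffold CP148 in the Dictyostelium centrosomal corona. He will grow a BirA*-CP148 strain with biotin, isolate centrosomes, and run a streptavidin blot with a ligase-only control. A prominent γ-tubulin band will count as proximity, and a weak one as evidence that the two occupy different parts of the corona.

He should plan to put BirA* on γ-tubulin before drawing any conclusion from a weak band. In this preparation, γ-tubulin labels faintly even when the bait is its neighbor CDK5RAP2, and reversing the roles gives strong CDK5RAP2 labeling. His rule would therefore reject a known neighbor. Whether reversal helps with CP148 is what the extra strain would test.

If his first bait localizes correctly and clearly labels γ-tubulin above background, he can stop there. Otherwise, he should run both strains beside the control, probe with streptavidin, and locate both proteins with antibodies.

He should expect the γ-tubulin fusion's own band to be weak, because it stays weak even when the construct works. Centrosomal localization and labeling of neighbors are the grounds for keeping it, and CDK5RAP2 makes a useful positive control.

A lane with nothing above background calls for troubleshooting. Labeling of other proteins alone leaves the pair open for a different technique. If the properly localized fusion labels a distinct CP148 band above background, he should report proximity.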